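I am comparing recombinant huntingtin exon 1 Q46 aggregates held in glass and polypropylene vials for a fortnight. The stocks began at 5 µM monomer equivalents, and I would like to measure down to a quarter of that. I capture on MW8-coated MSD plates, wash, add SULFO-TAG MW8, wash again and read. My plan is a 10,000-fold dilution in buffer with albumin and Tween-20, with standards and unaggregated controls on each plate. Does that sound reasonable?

Yes, go ahead. Heavy dilution causes trouble when these aggregates are read by unwashed TR-FRET, which needs more than roughly 40 nM. You are capturing them and washing before an electrochemiluminescence readout, so expect a limit of around 20 pM. Your dilution gives 500 pM, and a quarter of that is still about six times the limit. It also stays below the nanomolar levels at which unaggregated protein begins to register. Resuspend the stocks, dilute serially and read both vial types against your standard curve as usual.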